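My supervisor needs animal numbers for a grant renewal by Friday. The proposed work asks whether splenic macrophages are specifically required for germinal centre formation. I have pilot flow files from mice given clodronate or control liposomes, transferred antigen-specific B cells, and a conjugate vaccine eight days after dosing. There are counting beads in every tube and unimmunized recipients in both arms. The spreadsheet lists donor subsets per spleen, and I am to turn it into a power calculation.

The sample size depends heavily on the effect I enter, and this spreadsheet may exaggerate it. Clodronate can deplete the splenic B cell pool as a whole, even with our delay. The fold change in a count is the pool's fold change multiplied by the fold change in frequency. Suppose the pool halved: a twofold specific defect would look fourfold. That doubles the log effect, so at equal variance I would request roughly a quarter of the mice needed.

First, I'll get total lymphocytes and B cells from the beads, including CD138-positive cells that have lowered CD19. The evidence for shrinkage is thin and not every lab sees it, so our own files must decide. With unchanged cellularity, counts will do. Any overall loss goes into the proposal as a separate finding.

Second, if the pool fell, I'll recalculate every donor subset as 100 × its events ÷ total B cell events in that animal. If donors make up much of the gate, host B cells become my denominator.

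Third, I'll inspect the unimmunized mice, particularly because transfer followed depletion. Comparable donor frequencies let me proceed. Comparable donor counts in spite of host loss mean I should keep counts, since normalizing would inflate the treated response. If neither is comparable, I'll divide responding counts by the mean unimmunized donor count for their arm.

Fourth, I'll see whether germinal centre cells also lose ground as a fraction of all donor cells. If they merely follow the pool down, the pilot offers no evidence of a specific requirement, and the proposal must say so.

Fifth, I'll model the logged normalized values with experiment as a block, plotting individual mice beside pool size and donor composition. That model's residual standard deviation and a cautious estimate of its treatment effect will go into the power calculation.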